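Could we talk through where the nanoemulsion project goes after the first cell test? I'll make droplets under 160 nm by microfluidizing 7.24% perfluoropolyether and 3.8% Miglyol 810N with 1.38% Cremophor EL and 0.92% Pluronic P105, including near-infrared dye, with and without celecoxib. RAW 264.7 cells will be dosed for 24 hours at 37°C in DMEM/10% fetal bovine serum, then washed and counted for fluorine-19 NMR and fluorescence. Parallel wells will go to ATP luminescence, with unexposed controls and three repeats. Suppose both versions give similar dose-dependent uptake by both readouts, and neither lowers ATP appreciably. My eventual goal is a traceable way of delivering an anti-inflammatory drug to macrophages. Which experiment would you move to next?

I'd test whether the delivered celecoxib works. Load the cells, wash them, stimulate with LPS and measure prostaglandin E2 in the medium, comparing drug-loaded droplets with blank droplets, matched free celecoxib and vehicle, plus unstimulated cells.

Before building on the uptake result, I'd ask whether a day in warm medium could have clumped or broken the droplets, so that you were counting settled material. That seems unlikely. Cremophor and P105 are nonionic and stabilise through hydrated polyethylene oxide chains, so physiological salt has little effect, and 37°C is well below their cloud points. Those chains also limit serum protein binding, and both oils are too insoluble in water for much ripening in 24 hours. Agreement between fluorine and fluorescence also fits dye and core arriving together.

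So I'd take it that you have a traceable, well-tolerated carrier whose uptake isn't changed by the drug. What's missing is COX-2 inhibition, which prostaglandin E2 reports directly. Run several doses with fluorine NMR on parallel wells, and you can relate droplets per cell to drug effect.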